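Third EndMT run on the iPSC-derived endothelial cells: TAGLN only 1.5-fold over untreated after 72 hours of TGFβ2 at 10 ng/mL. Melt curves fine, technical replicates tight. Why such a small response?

My best bet is that your untreated cells are already partly mesenchymal, which is common in iPSC endothelium and compresses the fold change. In order, I'd consider these causes:

1. Baseline TAGLN is high. Compare untreated ΔCt with freshly purified cells and stain for VE-cadherin and SM22. If controls are already SM22 positive, re-sort for CD144 and use passages one to three. If yours are valve-like cells specified with BMP4 and TGFβ1, both EndMT promoters, they may start clean and drift later. This varies between labs, so check controls at harvest. If they drift, try specifying and maintaining with 100 ng/mL VEGF alone, checking yield from your progenitors.

2. The medium opposes induction. SB431542 blocks the receptor, while VEGF and FGF2 can dampen EndMT. Remove any inhibitor 48 hours beforehand and reduce growth factors as far as survival and control stability allow.

3. Treatment is too short or the cells too dense. Start at 50 to 60% confluence and treat for six days, refreshing every two.

4. The TGFβ2 has lost activity. Reconstitute a fresh vial as directed, usually in 4 mM HCl with 0.1% BSA, and freeze single-use aliquots.

The quickest discriminator is phospho-SMAD2 after one hour, comparing untreated, old and fresh ligand in usual and basal medium. A response only in basal medium implicates the medium, and one only to fresh ligand implicates your stock. Good induction throughout points to baseline or timing.

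Meanwhile, run SNAI1, CNN1, SERPINE1 and CDH5 on your existing cDNA, since TAGLN alone can undersell the response. If signalling works but six days does little, add 1 ng/mL IL-1β, accepting a more inflammatory model.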